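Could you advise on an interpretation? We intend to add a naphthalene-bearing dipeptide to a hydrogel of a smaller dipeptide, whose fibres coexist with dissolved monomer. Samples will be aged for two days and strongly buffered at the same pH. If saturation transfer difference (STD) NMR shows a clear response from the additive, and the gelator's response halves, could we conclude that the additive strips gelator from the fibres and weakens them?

With peptide gels one immediately thinks of a pH shift, but your buffer should prevent that.

What gives me pause is that your binding partner is continually being made from the solution around it. One molecule's gain is necessarily another's loss only when places are limited. An aggregate can add places, and a signal that depends on traffic to and from it changes with both the free population and the rate of release.

In an amino acid hydrogel, a bulkier analogue can enter the fibres, keep exchanging and stiffen the gel, all while gelator STD falls, probably because the gelator leaves more slowly. The evidence is narrow, so for dipeptides this is a suspicion. Still, you could be reporting a reinforcing ingredient as a disruptive one.

A halved STD would not by itself distinguish a softer gel from an unchanged or stiffer one. Pair it with fully relaxed proton spectra against a coaxial standard, with and without additive at identical gelator concentration. Stripping should increase the visible, dissolved gelator. Also record carbon-13 cross-polarisation magic angle spinning spectra, which show rigid material, on undried gels. Broad naphthalene peaks would support co-assembly, while sharp ones matching the pure additive, with extra powder diffraction reflections, would indicate separate crystals. If you find broad peaks and less dissolved gelator, stiffening is plausible, and you should measure the storage modulus to settle it.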